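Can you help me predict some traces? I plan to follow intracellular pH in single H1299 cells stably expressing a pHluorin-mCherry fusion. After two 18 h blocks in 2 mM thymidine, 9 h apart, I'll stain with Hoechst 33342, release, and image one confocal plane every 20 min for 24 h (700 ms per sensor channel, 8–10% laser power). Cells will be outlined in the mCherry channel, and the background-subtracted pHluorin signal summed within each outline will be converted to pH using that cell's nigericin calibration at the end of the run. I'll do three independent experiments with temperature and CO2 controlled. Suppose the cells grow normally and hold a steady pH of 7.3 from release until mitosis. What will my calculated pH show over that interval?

The obvious expectation is a flat line at 7.3, since pH is constant and each cell has its own calibration.

That requires the signal to depend only on pH. However, you use mCherry only to draw the outline, and summed pHluorin fluorescence also depends on how much sensor lies in the optical section. During the roughly 8–12 hours from release to mitosis, cells grow and make more sensor. Even at constant concentration, a larger outline gives a larger sum. An end-of-run calibration describes only the final amount of sensor, usually in a daughter cell, so it cannot correct this. Near pH 7.3, a 20–30% signal increase could read as roughly 0.2–0.3 pH units, depending on your calibration curve.

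Bleaching pushes the other way, but there is no reason for it to cancel growth, and about 30 exposures at modest power will probably offset only part of it. Three experiments will reproduce the same bias.

Your calculated pH will therefore most likely drift upward through S and G2, mimicking alkalinization, with an unreliable absolute value and an abrupt shift as cells round up. Divide background-subtracted pHluorin by background-subtracted mCherry within the same outline, calibrate that ratio, and check for unequal bleaching in pH-clamped cells. That analysis should recover the flat trace at 7.3.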